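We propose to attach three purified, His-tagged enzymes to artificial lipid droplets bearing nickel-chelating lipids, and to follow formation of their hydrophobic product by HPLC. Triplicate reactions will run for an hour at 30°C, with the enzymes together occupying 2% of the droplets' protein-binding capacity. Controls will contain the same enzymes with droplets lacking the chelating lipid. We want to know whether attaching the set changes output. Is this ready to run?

Review. I paused over three proteins sharing a surface, since rivals for a limited resource can exclude one another. Peptide searches suffer in that way when false candidates take spectra from true ones. On yeast droplets, probable crowding can leave co-anchored enzymes making much less than the best single fusion. Results there are mixed, so one screens single anchors and orientations, most hydrophobic substrate first, and checks combinations against the winner.

That explanation requires space to be scarce, however. With all three of your enzymes bound, 98% of the capacity remains free, and none has to displace another. Your control addresses the question you ask. Load the three together and run the experiment as written.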